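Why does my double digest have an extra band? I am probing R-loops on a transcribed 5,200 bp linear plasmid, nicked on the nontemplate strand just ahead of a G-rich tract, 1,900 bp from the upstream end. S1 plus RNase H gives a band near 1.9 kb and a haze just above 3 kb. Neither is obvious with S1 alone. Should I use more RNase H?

A strand displaced from a nick can fold on itself, probably into hairpins, and stay folded after the RNA is gone. Successful RNase H digestion then exposes template for S1 to cut. Your band fits the fragment ending at the nick, and your haze fits 5,200 − 1,900 minus a gap of 100–200 nucleotides.

Before adding more enzyme, check that the S9.6 supershift disappears. Keep digesting simultaneously and, since evidence across sequences is thin, confirm that omitting either nicking or transcription largely removes both products.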